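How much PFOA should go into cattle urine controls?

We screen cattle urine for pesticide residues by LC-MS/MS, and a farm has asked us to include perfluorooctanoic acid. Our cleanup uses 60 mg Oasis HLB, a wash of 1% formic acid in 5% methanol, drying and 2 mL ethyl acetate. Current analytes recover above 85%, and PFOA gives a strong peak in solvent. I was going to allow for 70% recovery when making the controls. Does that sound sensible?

Measure PFOA recovery on at least two sorbent chemistries before you make any controls. With your wash and eluent, HLB can lose most of the PFOA even though everything else looks healthy. For badly affected compounds, borrowing the panel's recovery can put you out roughly tenfold. Bond Elut Plexa is a sensible second candidate, although it can lose polar neutrals that HLB handles well.

1. Pool some cattle urine. For each sorbent, prepare blanks, three aliquots fortified before extraction and three fortified afterwards. Include every compound you report.

2. Work out percent recovery as 100 × the area when fortified before / the area when fortified afterwards. If the pool contains PFOA already, use labeled PFOA. A result well over 100% suggests interference.

3. Find anything missing by analyzing the load effluent, the wash and an extra elution with ammoniated methanol. PFOA in either early fraction means weak retention. PFOA in the extra elution means ethyl acetate left it behind.

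4. Address a large loss with another sorbent or eluent. Stronger controls would pass while real residues still went undetected. If you must compromise, favor the compounds needing the lowest limits and give the poor performers their own labeled standards.

5. Increase the wash methanol five percentage points at a time, and settle below the strength at which any compound falls.

6. Check precision near your reporting limit. In both dilute and concentrated urine, calculate the matrix factor as the area when fortified afterwards / the solvent standard area. Base the controls on recovery multiplied by that factor, since suppression can remove most of the signal even after a perfect extraction.

Support for this sorbent behavior is narrow, and its cause is unproven, so let your cattle data decide. HLB may work with a methanolic or basic eluent, which you can test in the same way.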